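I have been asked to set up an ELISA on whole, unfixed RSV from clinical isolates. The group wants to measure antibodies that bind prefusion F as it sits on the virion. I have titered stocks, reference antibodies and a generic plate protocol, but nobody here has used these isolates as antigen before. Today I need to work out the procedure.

My first instinct is to coat overnight in the refrigerator and confirm that plenty of F has stuck. But that check could pass on a spoiled plate. Many clinical isolates keep worse at 4 °C than at 20 °C, and a sensitive one can lose half or more of its prefusion signal in a day without losing total F. I would probably undercount the very antibodies we want.

My default will therefore be PBS, a controlled 20 °C, one to two hours of coating, and immediate use. I won't trust the ice bucket or put blocked plates in the fridge. I also can't dawdle, since prefusion F fades at 20 °C too.

That buffer and timing are untested, and the conformational evidence rests on a single isolate in suspension. Each of mine needs its own pilot.

First, I'll measure a baseline, then sample both temperatures at 12 hours, 24 hours and the duration I actually intend. Chilled purification steps go on the clock. A clean 12-hour reading won't tell me what happens by 16.

Next, I'll probe at least triplicate wells with AM22 for prefusion signal P, and matching wells with palivizumab for total signal T, subtracting background from both.

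Then I'll compute P/(P + T) and divide it by the baseline index. I must label this relative retention, since it isn't the actual proportion of prefusion molecules.

Finally, I'll adopt whichever condition retains most while giving adequate T, and carry both antibodies on every plate. An isolate that tolerates cold can be refrigerated. Otherwise, any unavoidable overnight coat will be sealed, at 20 °C and as short as practical. If both overnight options drift well below baseline, we coat on the day.

If anyone needs infectivity, I'll titrate it separately. Prefusion signal can outlast it, and rewarming won't bring it back.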